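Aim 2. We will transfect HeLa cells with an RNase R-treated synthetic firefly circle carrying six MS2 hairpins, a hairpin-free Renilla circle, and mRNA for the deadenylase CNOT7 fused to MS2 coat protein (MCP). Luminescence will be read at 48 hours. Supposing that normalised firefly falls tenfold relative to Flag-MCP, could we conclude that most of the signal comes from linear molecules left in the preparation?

Review. This inference assumes that a protein held on an RNA can do only what its active site does. Tethered proteins can repress without catalysis, probably by bringing in other decay or translational repression machinery, though that is unproven. A response therefore need not reveal the presence of the enzyme's substrate.

Here the missing substrate is a poly(A) end, and the applicants would take repression as proof that ends exist. They could discard a good preparation and overlook an excellent off switch.

A tenfold fall is what I would expect from true circles. Tethered CNOT7 can cut their output by over 90%, as can the decapping cofactor DCP1A, while the recognised circle-decay factor YTHDF2 gives about 40%, albeit on plasmid-derived circles. Catalysis is a poor guide, since inactive CNOT7 still represses and the decapping enzyme DCP2 fails to in plasmid assays.

Please assess purity directly by electrophoresis, because RNase R only enriches circles. Confirm that repression requires the hairpins and that raw Renilla holds steady. If those checks pass, report CNOT7 as a repressor of the circle, and claim degradation only if junction-spanning RT-qPCR shows a loss of RNA.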